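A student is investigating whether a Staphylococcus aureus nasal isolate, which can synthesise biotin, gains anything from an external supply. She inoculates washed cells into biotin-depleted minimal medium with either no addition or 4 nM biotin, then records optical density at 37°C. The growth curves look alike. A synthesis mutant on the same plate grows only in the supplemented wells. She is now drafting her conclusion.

Can she conclude that biotin never helps?

No. A benefit can disappear at the growth optimum, where making the vitamin need not limit growth.

What should she do next?

She should repeat both treatments at 30°C for about 40 hours. She should then compare doubling times, dividing ln2 by each exponential-phase slope of ln(blank-corrected OD) against time.

What might she expect?

Biotin may make doubling about a third shorter at 30°C. Laboratories have had mixed results, so she should check with independent cultures and state the temperature and medium.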